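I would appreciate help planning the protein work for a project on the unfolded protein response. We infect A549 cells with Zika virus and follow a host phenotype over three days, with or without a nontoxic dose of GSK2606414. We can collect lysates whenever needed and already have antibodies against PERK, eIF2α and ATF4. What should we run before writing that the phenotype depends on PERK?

Your most important purchase is a pair of antibodies against phosphorylated and total IRE1α. It is tempting to assume that this sensor holds steady or compensates when PERK is blocked. In your system, however, expect GSK2606414 to weaken its phosphorylation partially at 48 and 72 hours while leaving it alone at 24. Your current panel would miss that, as would any check confined to the first day.

1. Harvest mock and infected cells, each with drug and vehicle, whenever you score the phenotype. Include tunicamycin or thapsigargin controls with and without drug, and perform at least three independent experiments.

2. Probe every harvest for PERK, both forms of IRE1α and a loading control. Add ATF6 cleavage if you want to call that arm unaffected.

3. Score PERK inhibition by the disappearance of its slower band. Measure phosphorylated and total eIF2α as a consequence, but expect a late, incomplete decline, probably because other kinases contribute.

4. Divide phospho-IRE1α by total IRE1α to obtain R. For each time, calculate percent inhibition as 100 × (1 − R with drug / R with vehicle), and run a paired test on log R. Examine the totals too, because a falling denominator inflates R.

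5. Trust ATF4, CHOP and spliced XBP1 only where infected vehicle controls display them. They fade while the sensors remain phosphorylated, so their late absence tells you nothing about the drug.

6. If IRE1α changes, titrate the compound at that time and read both sensors. Be prepared to find no selective dose. In that case, report both effects and test the phenotype with PERK depletion or an unrelated inhibitor.

7. Draw a separate conclusion for each day. Attribution is strongest where PERK is blocked and IRE1α is unchanged. An unchanged phenotype may still conceal cooperation between arms.

The expected pattern rests on limited evidence from one cell line and strain, so let your blots establish its timing. They will not distinguish off-target action from crosstalk or demonstrate reduced IRE1α nuclease activity.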